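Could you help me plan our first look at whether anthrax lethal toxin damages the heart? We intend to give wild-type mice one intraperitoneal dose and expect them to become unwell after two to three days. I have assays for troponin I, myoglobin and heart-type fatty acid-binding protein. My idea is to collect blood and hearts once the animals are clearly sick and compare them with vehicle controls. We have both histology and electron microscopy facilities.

A quick result from sick mice could say that the heart was spared when it was damaged. In one strain at least, all three markers are far above control values by about 6–10 h and stay there until around 36 h. Signs rarely appear before 55–60 h, when the markers can already be normal. Here is what I would do.

1. Schedule blood collection while the mice still look healthy. Take samples at about 24 and 48 h, and at 6–8 h if you can manage it. Move earlier if your animals sicken faster. This change matters more than any other.

2. Try that schedule on a small group first, measuring troponin I and logging the onset of signs. The drop after 36 h comes from a single laboratory. Elsewhere, with intravenous dosing, troponin is clearly high at 48 h in the same strain, and nobody has established why the results differ.

3. Allocate a separate group to each time if the bleeds are terminal, and pair every group with vehicle controls handled identically.

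4. Draw blood from a vein if possible. A needle through the heart can contaminate the sample with the very proteins you are measuring.

5. Consider preserving some heart in 4% paraformaldehyde/2.5% glutaraldehyde. Electron microscopy shows damage in wild-type mice at about 55 h but not at 12 h, so use late tissue for it. Routine sections are reported to look normal while markers are elevated, and you should not take them as an all-clear.

6. Let the small run decide the final design. If troponin rises early and then normalizes, use the early collection. If it remains raised at 48 h, retain both, and add 72 h if it is still increasing and welfare limits permit.

For now, replace your bleed at illness with a pilot at 6–8, 24 and 48 h.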